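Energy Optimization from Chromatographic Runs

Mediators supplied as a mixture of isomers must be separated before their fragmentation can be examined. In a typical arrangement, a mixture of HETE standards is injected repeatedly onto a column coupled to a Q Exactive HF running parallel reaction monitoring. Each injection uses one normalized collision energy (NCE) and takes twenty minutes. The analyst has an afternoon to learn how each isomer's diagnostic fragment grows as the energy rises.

The customary queue starts at NCE 10 and climbs in small steps, which can spend over an hour reproducing one spectrum. Whether mediators arrive from a column or a syringe, their fragment proportions on this instrument are often level until about NCE 18.

Make the first three injections at 10, 18 and 20, and examine them before filling the queue. Across each chromatographic peak, divide every ion by its scan's summed intensity, and use the well-populated scans to estimate scatter. When only the run at 20 stands apart, continue at 22, 24, 27, 32 and 40. When all three are alike, seek the edge higher and put the closely spaced runs just beyond it. When 10 and 18 differ, intermediate injections are justified. This check is necessary because the boundary has not been established for every compound or instrument.

Keep the run at 10 as the record of any level region, but omit it from the fit. A four-parameter curve needs at least five energies that give distinct spectra, and its predictions apply only above the edge.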